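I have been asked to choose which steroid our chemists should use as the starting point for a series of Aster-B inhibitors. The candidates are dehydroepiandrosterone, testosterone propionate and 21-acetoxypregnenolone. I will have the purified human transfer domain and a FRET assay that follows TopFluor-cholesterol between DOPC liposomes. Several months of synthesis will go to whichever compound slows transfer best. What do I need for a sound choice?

Give each steroid two minutes with the liposomes, put the protein in last, and view every full trace before ranking anything. My habit would be to preincubate protein with inhibitor, but all three of these steroids, in excess, then make Aster-B pause before it accelerates. The pause grows with dose, so early slopes could have me committing the chemists on the strength of a temporary effect. Starting with protein nearly abolishes it.

I will use the same doses, solvent and lipid concentration throughout, with vehicle and protein-free controls, and read at ten-second intervals for at least ten minutes. I will normalize to the reading before protein, subtract the matching protein-free slope from each initial slope, and calculate 1 − v(compound)/v(vehicle). If a trace still pauses, I will let it run and list its lag and steepest slope separately.

Incomplete inhibition won't disqualify a candidate, since even tight binders can leave transfer running. I will nominate the steroid with the greatest sustained inhibition under these shared conditions, after confirming its binding by competitive fluorescence polarization.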